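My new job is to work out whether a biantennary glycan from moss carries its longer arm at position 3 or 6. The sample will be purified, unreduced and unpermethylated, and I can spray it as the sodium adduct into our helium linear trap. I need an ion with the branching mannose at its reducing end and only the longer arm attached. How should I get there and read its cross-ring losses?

Moss glycans often carry xylose on the branching mannose, which would need separate rules, but if the composition shows none, just two things must come off, the core and the shorter arm, and either can go first. I would draw the same product both ways, which makes the order feel like a matter of convenience. But selecting a mass doesn't establish that two preparations will behave alike, and a diagnostic rule learned on one may fail on the other.

That only tells me where to look. The particular fact, whose cause remains open, is that a 1→6 mannose favours the 60 Da loss when the core goes last, and the 90 Da loss when the 3-arm goes last. If I picked the brighter route and read the tallest peak as the linkage, I could put a 6-arm at position 3.

So I'll write the cleavage order on every spectrum. First I'll remove the shorter arm, then the core to give the C ion, and fragment at 35% normalized energy. For 1→6, I expect losses of 60, 90 and 120 Da near 5:3.5:1. Then I'll go back to the intact glycan and reverse the cuts, which should give about 4:6:1. A known standard will go through both routes, since these numbers may differ on our trap. I'll write down 1→3 only if the 90 Da loss beats each of the others at least fivefold.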